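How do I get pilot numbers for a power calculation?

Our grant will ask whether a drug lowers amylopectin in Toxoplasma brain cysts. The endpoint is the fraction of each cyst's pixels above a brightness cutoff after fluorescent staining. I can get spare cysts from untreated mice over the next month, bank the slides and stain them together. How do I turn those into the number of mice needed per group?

Settle how you bank the slides first, because that shifts the baseline you are estimating. Use 4% paraformaldehyde in phosphate-buffered saline (PBS) for 30 minutes, then PBS at 4 °C, in both the pilot and the main experiment.

You might reach for methanol at −20 °C to stop the glucan washing out, but amylopectin is already insoluble in water. Cysts fixed and kept in methanol give a fainter periodic acid–Schiff signal. Relative patterns hold up, yet your controls would have fewer pixels above the cutoff, leaving less room to detect a fall. Nobody has a reliable factor for correcting this afterward.

Keep exposure and cutoff constant, and average the bright fractions within each mouse. For 80% power at a two-sided 5% level, you need roughly n = 16s²/d² mice per group, where s is the between-mouse standard deviation and d is the smallest decrease worth detecting.

Also hold duplicate slides from one mouse for a day and a month. Stability in PBS has no established limit, and any aging could inflate s.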